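In mouse striatal slices, light-evoked inhibitory currents from dopamine axons start later when channelrhodopsin comes from the Ai32 reporter allele than from a virus. Yet in dorsal striatum, trial-to-trial jitter stays low with both routes, with no detectable difference. Pooling latencies across routes therefore mixes a technical offset into your data, and judging reporter mice against a viral benchmark could make a direct connection look polysynaptic. Low jitter does not rule out this offset, because a constant delay shifts the mean without changing the standard deviation.

Lower channelrhodopsin expression in reporter mice is the likely explanation, but it isn't established, and either route might instead alter terminal excitability or release. Whichever is right, compare latencies only within one route.

First, match conditions across groups, although this alone leaves the offset. Workable settings, not shown to be better than others, are wide-field 473 nm flashes lasting 1 ms at 5 mW/mm², every 30 seconds at 32–34°C. Include 10 μM NBQX and 10 μM R-CPP to block fast glutamate transmission, and 2–5 μM CGP55845 to block GABA-B modulation.

Second, measure latency from flash onset to current onset in single sweeps. Calculate each cell's mean latency and its standard deviation, which is the jitter, and compare the two measures separately.

Third, keep latencies split by expression route. Pooling remains reasonable for properties that prove similar, as amplitude, kinetics and rundown do for these currents.

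Fourth, judge whether a connection is direct against a known monosynaptic connection recorded with the same route and conditions. Matching latency with low jitter supports direct transmission without proving it.

The latency offset occurs in both dorsal striatum and nucleus accumbens, but similar jitter is known only for dorsal striatum. Neither pattern is established for other pathways, Cre lines, alleles, opsins or viral doses, or under weak or focal light.

Before pooling latencies in another system, record a known direct connection from your axons in several mice per route, under identical strong flashes. Compare latency and jitter, checking for drift across sweeps. This shows whether the routes differ, but not why. Pool only if confidence intervals exclude differences large enough to change your conclusion, and otherwise keep the routes split. If jitter is high or failures appear, first try varying light power to look for marginal stimulation.

A late response with high jitter and failures still deserves suspicion of marginal or polysynaptic activation. When a response in reporter mice is late but consistent, compare it with a reference from the same route, and do not infer an extra synapse from the delay alone.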